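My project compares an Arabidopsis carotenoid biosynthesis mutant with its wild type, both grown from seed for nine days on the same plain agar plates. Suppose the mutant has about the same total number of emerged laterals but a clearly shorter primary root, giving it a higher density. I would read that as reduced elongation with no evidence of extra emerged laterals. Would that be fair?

Yes, that would be a fair reading. Similar totals deserve a second look when seedlings have been moved onto an inhibitor such as fluridone partway through growth. There, emerged laterals can increase on the root made before the move and decrease on the root made afterwards, so people mark the tip at transfer and score the two parts separately.

Your plants carry their mutation from the outset and stay on untreated medium. There is no point at which a treatment begins, and so no pretreatment zone to distinguish. Whole-root counts and lengths are the right measurements.

For each seedling, count the emerged laterals and measure the primary root, then compare the genotypes on both, showing the spread among seedlings. Density can accompany them as a derived value. With the same number divided by a smaller length, the higher ratio follows from the arithmetic.

If the result comes out as you suppose, report a shorter primary root with a similar number of emerged laterals, and attribute the higher density to the difference in length.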